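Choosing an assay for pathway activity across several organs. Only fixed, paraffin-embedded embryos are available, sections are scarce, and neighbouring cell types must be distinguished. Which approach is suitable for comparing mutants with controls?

I would use multiplex fluorescent RNA in situ hybridisation, such as RNAscope, for two direct targets of the pathway plus cell type markers. It works well in paraffin, gives three or four readouts from one section, and lets you assign signal to individual cells. Feedback genes tend to be the most consistent targets across organs: Axin2 for Wnt, Gli1 or Ptch1 for Hedgehog, Dusp6 or Spry4 for FGF, and Id1 for BMP.

Use 5 µm sections on charged slides, choosing a plane that catches several organs, and mount stage-matched mutants and controls together if they are not already cut. First run positive and negative control probes on spare, similarly fixed tissue to check RNA quality and settle the retrieval and protease times. Put your weakest target in far red, since embryonic blood autofluoresces strongly at shorter wavelengths.

Image with identical settings and count dots per cell within each marker-defined population, for example in QuPath. Score blind, exclude cells with ambiguous boundaries, and aim for at least three to five embryos per genotype, treating the embryo as the replicate. Compare genotypes within each organ, because a target that stains well in one tissue can miss activity in another. For retinoic acid in chick, RARβ works in trunk neural tube but is weak in the late tailbud, where Crabp2 is the better readout. Since you can't perturb fixed embryos, favour targets known to fall when the pathway is blocked in each organ, and otherwise treat weak staining in controls as inconclusive.

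Immunofluorescence is the better choice if the RNA is degraded or you need a readout closer to the receptor and have a validated antibody, such as one against phospho-SMAD1/5/9. Phospho-epitopes are sensitive to fixation delays, so the embryos must have been handled alike. HCR is cheaper for abundant targets, while duplex chromogenic RNAscope helps when autofluorescence is overwhelming. Bulk qPCR or westerns would lose the distinction between neighbouring cells.

Keep the tissue in the block until you need it, as RNA deteriorates faster in cut sections.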